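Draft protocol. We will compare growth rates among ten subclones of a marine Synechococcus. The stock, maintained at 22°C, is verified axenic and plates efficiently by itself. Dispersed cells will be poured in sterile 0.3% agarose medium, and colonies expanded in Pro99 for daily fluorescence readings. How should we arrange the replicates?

Comments. Replicates are only as good as the colonies behind them, and a loose gel may let other organisms wander in. With mixed cultures, swimming is probably how heterotrophs reach cyanobacterial colonies, which is the reason for drying cells onto a filter above live helpers. But that requires heterotrophs in the plate. This stock contains none and needs none added, so pour plates will serve.

1. Plate as drafted and pick ten well-separated colonies.
2. Acclimate each line in three separate tubes.
3. Randomise tube positions under the lights.
4. Fit one exponential growth rate per tube, and compare variation among subclones with variation within them.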